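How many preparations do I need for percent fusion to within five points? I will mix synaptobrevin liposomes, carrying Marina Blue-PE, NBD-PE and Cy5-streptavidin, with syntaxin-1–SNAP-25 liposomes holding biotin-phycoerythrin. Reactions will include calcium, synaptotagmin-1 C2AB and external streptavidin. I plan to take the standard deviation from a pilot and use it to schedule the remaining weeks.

Best answer: Your pilot will measure scatter within a single measurement design. Any bias belonging to that design survives averaging, so the interval shrinks while the real uncertainty stays. Chemists see this when a shielding calculation passes its own diagnostics, yet another method classifies the same ring differently.

What you are holding constant is which liposomes get which probes. With C2AB, lipid and content signals can both be strong in your arrangement and much weaker when reversed. Your five-point interval could surround a number that isn't percent fusion at all.

So make each replicate a set of four batches, with each SNARE population prepared with each probe set. Match size, lipid concentration and protein incorporation, and run both orientations on the same day. Pilot a few independent sets, and compare the gap between orientations with the variation between preparations. If the calibrated signals agree, size the study from that variation. If they don't, report both separately, because no number of replicates will turn either into an extent of fusion.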